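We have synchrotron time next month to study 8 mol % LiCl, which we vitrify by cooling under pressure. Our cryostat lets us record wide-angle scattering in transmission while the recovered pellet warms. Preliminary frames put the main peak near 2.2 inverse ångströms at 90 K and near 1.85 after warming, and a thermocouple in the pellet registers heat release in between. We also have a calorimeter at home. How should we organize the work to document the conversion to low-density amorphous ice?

Start with the calorimeter, because the product's identity is still open. A salt-dominated glass can become mobile, release heat, and expand at nearly the temperature where water changes amorphous form. Its initial and final peaks can resemble water's at a synchrotron just as they do on a laboratory diffractometer.

1. Prepare pure water, a concentrated reference, and several compositions around yours. The crossover may be near 10 mol % for pressure-vitrified LiCl and about half that for hyperquenched material. The evidence is limited and laboratories disagree, so locate it for your own route.

2. Pressure-anneal to make the dense state's glass transition visible. You can warm to 175 K at 1.9 GPa, lower the pressure to 0.15 GPa at 140 K, and quench. Check that the pellets remain amorphous.

3. Heat at 30 K/min until just past the first exotherm, stopping short of crystallization. Anneal for 30 minutes near 128 K, cool, and reheat.

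4. Enlarge both traces. This is the step that counts most. A glass transition near 120 K ahead of the exotherm, followed by a different one on reheating, supports polyamorphism. The same large step near 140 K in both traces, matching the reference, indicates relaxation. Never judge from reheating alone, since polyamorphic samples can also give a large step there.

5. Repeat at rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. Expect an activation energy E of roughly 20–40 kJ/mol for water-like glass and 60–90 kJ/mol for salt-dominated glass.

6. At the beamline, record a frame about every 2 K. Look for a jump with coexisting peaks, which supports polyamorphism, or a smooth slide over about 10 K, which favors relaxation. Salt nearly doubles the peak width, so two overlapping peaks can appear to slide. Require agreement with calorimetry.

If the lower transition is missing and the peak drifts, report continuous relaxation toward the ambient-pressure structure and drop the name low-density amorphous ice.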